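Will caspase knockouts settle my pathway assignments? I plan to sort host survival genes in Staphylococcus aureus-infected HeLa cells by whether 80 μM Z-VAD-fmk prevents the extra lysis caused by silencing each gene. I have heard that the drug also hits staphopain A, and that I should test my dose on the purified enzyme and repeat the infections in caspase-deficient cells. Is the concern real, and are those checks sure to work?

Yes, the drug inhibits purified staphopain A, and yes, that protease speeds HeLa cell death. Reduced death in caspase-deficient cells without the drug is also valid evidence that caspases are needed. Knockouts are the first thing to try, though they may not give a clear answer, since one caspase can sometimes cover for another.

1. Infect normal and caspase-deficient cells without Z-VAD-fmk, with and without silencing each gene. Ask whether the extra lysis shrinks in the deficient cells. Your assignments depend chiefly on this step, and detecting active caspases cannot replace it.

2. Include a reading at about six hours. In HeLa cells, bacteria lacking staphopain A catch up in killing by ten hours, so a late reading can hide its contribution.

3. Don't clear the drug on the strength of equal colony counts. For one strain at least, losing the protease removes most early lysis with no detectable change in invasion or intracellular numbers.

4. Check your dose. Incubate 200 ng purified staphopain A with 200 μM Z-Leu-Leu-Glu-AMC in 200 μl of 0.1 M sodium phosphate, pH 7.4, containing 1.25 mM EDTA and 2 mM fresh DTT, for 22 hours at 37°C. Run vehicle, E-64 and 80 μM Z-VAD-fmk conditions.

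5. Read fluorescence with excitation at 345 nm and emission at 445 nm, and subtract a no-enzyme blank. Interpret the plate only if there is activity that E-64 blocks. Expect Z-VAD-fmk to be the weaker inhibitor.

6. If your dose lowers activity, report protection as ambiguous between host and bacterial targets, since this assay cannot show what happens inside cells. If it does not, staphopain A is an unlikely target at that dose, and you still need controls for other host enzymes.

File the rescued hits under "Z-VAD-fmk-sensitive", and move each to a caspase pathway only when the drug-free evidence supports it.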